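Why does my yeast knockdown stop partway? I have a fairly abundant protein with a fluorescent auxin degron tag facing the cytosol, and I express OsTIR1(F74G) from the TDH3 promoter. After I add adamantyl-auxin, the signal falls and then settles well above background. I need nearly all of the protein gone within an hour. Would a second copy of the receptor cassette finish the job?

Try less receptor by replacing TDH3 with ADH1. Moderate expression is already sufficient, and TDH3 can leave more target while also increasing degradation without auxin. With ADH1 and 0.5 µM adamantyl-auxin, fairly abundant proteins can drop about 90% in 30 minutes and over 95% in 60. The most abundant proteins respond less, even with extra receptor.

The penalty varies and evidence covers few targets, so test both strains together. Subtract untagged background, divide treated by untreated signal, and compare each untreated strain with a tagged, receptor-free control to reveal basal loss.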